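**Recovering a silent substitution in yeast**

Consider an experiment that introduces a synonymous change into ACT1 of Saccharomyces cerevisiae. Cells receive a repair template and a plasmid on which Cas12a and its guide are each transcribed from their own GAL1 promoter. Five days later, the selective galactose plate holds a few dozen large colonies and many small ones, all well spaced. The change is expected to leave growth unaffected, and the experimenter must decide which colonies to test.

Choose the small colonies, even though the substitution is harmless. Vigorous growth looks like a sign of successful repair, but two GAL1 promoters on one plasmid can recombine, which tends to yield large, poorly edited colonies. These cells probably retain the marker while shedding part of the editing system. Cells with intact plasmids bear the cost of nuclease expression and break repair, and so lag behind. Confirm candidates by PCR from outside the donor arms and by sequencing. This preference does not extend to plasmids with a single GAL1 promoter.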